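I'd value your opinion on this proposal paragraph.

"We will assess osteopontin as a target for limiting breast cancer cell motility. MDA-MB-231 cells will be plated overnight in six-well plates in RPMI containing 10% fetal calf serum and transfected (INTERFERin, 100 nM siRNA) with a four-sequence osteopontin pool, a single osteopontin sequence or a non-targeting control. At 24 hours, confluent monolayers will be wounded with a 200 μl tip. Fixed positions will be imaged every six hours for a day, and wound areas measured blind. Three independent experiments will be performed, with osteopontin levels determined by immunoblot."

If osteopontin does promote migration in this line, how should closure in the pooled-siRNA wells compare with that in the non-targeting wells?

Suppose we get a convincing knockdown blot, yet the wounds close equally. What could the blot have missed? Osteopontin acts outside the cell, so protein secreted before silencing, or supplied by serum, could keep cells moving. To erase the difference, that supply would have to replace nearly everything the cells' own secretion contributes. We have only overnight plating before transfection, serum diluted tenfold, and control cells continually secreting beside their own receptors. Some softening of the effect is more likely than complete rescue, and our imaging covers 24 to 48 hours after transfection, when silencing is usually well established.

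Now suppose we see slower closure for the wrong reason, because the pool at 100 nM reduces growth or survival. These cells double roughly once a day or more slowly, but crawl into a scratch within hours, so cell number should contribute little at six and twelve hours if the monolayers remain intact. Agreement with the single siRNA, provided its sequence is distinct, would also argue against off-target effects.

If osteopontin promotes migration, we should therefore see slower closure in the pooled-siRNA wells, with more of the initial wound remaining open than in the non-targeting wells at matched times. We should expect partial slowing, and the proposed design can reasonably detect it.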